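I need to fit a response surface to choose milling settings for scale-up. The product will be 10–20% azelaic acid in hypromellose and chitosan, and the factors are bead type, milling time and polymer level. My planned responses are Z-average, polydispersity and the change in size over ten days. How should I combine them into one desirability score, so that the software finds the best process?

A score built from those responses could steer you straight to batches containing micron-sized needles. It rewards fineness, yet below roughly 400 nm these suspensions usually leave the mill with needles, and warm storage makes coarser ones fail too. Light scattering keeps describing the nanoparticles, so your model would miss it.

Add a pass-or-fail microscopy result for every run. Inspect redispersed, undiluted material as a thin film on a sealed slide at 200× and 500×, both fresh and following ten days sealed at room temperature and 40 °C. Use unmilled and day-zero images to separate surviving crystals from new ones. Set desirability to zero wherever needles exceed 2 µm. A size limit cannot substitute, because a coarse batch sometimes fails when a finer one passes.

Include a continuously cooled run with 0.45–0.55 mm polystyrene beads, 240 minutes, 4000 rpm and 3.0% hypromellose. That process avoids needles over ten days at room temperature, although not reliably at 40 °C. Then optimise size drift and redispersibility within the passing runs, and screen the scaled-up batch the same way.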